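Organoid counting is supposed to reveal how many mammary cells are progenitors. Single cells are grown in gel, and wells with visible structures are scored. Progenitors that make small clones go unrecorded, although replating their apparently vacant wells produces colonies.

Legionella pneumophila is confirmed by its dependence on cysteine and its reaction with antibody-coated latex. Some environmental isolates meet neither requirement, for unexplained reasons, and are wrongly dismissed. In each assay, the negative category conceals uncharacteristic positives.

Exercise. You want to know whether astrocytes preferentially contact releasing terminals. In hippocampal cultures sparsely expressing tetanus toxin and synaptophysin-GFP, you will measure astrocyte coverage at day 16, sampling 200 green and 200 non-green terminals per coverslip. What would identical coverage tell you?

Solution. Membership again rests on a visible sign, so cases with a feeble sign will collect among the negatives. Non-green terminals correspond to the vacant wells and dismissed isolates. Any that are silenced will reduce the contrast, making selective astrocytes seem indifferent. Identical coverage would leave the question open.

Toxin levels too low to reveal the reporter can strip VAMP2 from many terminals, so no GFP cutoff certifies a neighbour as releasing. Infect sister cultures on one day with either the toxin virus or a matched reporter-only virus, keeping both sparse. Measure coverage at green terminals only, and compare coverslips, blocking by preparation.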